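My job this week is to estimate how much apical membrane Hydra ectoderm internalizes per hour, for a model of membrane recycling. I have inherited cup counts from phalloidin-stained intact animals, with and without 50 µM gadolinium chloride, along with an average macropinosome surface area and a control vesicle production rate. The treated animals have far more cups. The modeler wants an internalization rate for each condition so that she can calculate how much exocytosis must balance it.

These counts come from fixed actin, so they cannot tell me how many cups ever closed. Longer-lived or abortive cups would raise them without internalizing more membrane, and gadolinium gives no detectable gain in short-pulse dextran vesicles. Scaling by cups could therefore badly inflate her exocytosis estimate. I will multiply the control vesicle production rate by vesicle surface area and use that provisionally for both conditions. The uptake evidence is limited and allows a modest change, so I will count and size vesicles after parallel dextran pulses and washes before giving her a separate treated rate.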